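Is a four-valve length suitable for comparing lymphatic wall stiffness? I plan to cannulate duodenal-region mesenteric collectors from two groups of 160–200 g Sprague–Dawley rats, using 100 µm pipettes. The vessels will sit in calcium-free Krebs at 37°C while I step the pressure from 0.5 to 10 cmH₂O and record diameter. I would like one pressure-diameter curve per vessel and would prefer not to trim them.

Most people would mount the piece as dissected and raise both reservoirs together, and that is the right approach here.

Valve count becomes a concern when you want to see flow inhibit spontaneous contractions. In these rat vessels, on pipettes like yours, segments with three or four valves rarely slow at gradients up to 4 cmH₂O, so that work normally uses two-valve segments. Your bath is calcium-free, which leaves no contractions for flow to inhibit. Trimming or adding L-arginine would gain you nothing.

1. Clear away loose fat without nicking the wall, and tie the vessel on with its valves pointing toward the outlet.
2. Flush out bubbles and check for leaks, including any from small side branches.
3. Pressurize briefly to the top of your range and lengthen the vessel just enough to remove buckling. Use the same rule for both groups.
4. Equilibrate at 3 cmH₂O and 37°C in calcium-free Krebs containing EGTA for about 30 minutes. Confirm that contractions have stopped and diameter is steady.
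5. Choose a measuring site away from the ties and valve sinuses, and keep it throughout.
6. Run through the pressure range once or twice to precondition the wall.
7. Set inlet and outlet together to 0.5, 1, 2, 3, 5, 8 and 10 cmH₂O. Wait for a stable reading at each step, then record inner and outer diameter. The closely spaced low steps matter because most of the expansion occurs there.
8. Plot diameter against pressure, and calculate distensibility over each interval as the diameter change divided by the product of starting diameter and pressure change. To compare the wall material itself, use wall thickness to convert the curves to stress and strain.

Treat the rat as the unit of replication when you compare groups, and go ahead with your four-valve pieces as they are.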